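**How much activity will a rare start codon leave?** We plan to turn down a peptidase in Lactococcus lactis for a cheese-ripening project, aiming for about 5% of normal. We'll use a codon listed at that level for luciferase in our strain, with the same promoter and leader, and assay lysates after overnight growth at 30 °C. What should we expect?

**Best answer:** Notice where your forecast was made. An expectation drawn from one class of cases assumes that class's workings, and pulls predictions toward it. Gene editors relying on other organisms underestimate the edited share of Plasmodium knowlesi survivors when templates match far from the cut, probably because this parasite lacks the usual competing repair route.

Your 5% includes whatever luciferase's coding sequence contributes, probably mRNA folding and any nearby starts. The peptidase could give much more or almost nothing. If it stayed high and you trusted the label, you might wrongly decide that it hardly affects ripening.

In E. coli, a start codon's strength can differ severalfold between genes, and even the ranking can fail despite matching upstream DNA. For Lactococcus, treat that as a suspicion, testable by assaying a few variants across wide dilutions. To reach your target, randomize the peptidase's start and screen about 100 colonies against the parent. If assays are scarce, rank ATG and its nine single-base variants on the peptidase itself. Rebuild and retest whichever comes closest.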